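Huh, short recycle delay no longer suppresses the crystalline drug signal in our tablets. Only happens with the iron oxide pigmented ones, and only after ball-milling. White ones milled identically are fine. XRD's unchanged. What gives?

Most likely, milling has spread iron oxide over the drug crystals and shortened their proton T1. Spin diffusion carries the fast surface relaxation into the small crystals, so they now recover within your short delay. The lattice is intact, hence the unchanged XRD, and the white tablets show that milling alone isn't enough.

Run carbon-detected proton saturation recovery on milled and unmilled pigmented tablets, and look at the drug peaks:

- Crystalline peaks at the same shifts that recover faster support the pigment explanation. To confirm it, mill a white tablet with a matching amount of oxide.
- A broad, fast component beneath slowly recovering sharp peaks suggests some amorphous drug, which XRD can miss. That is less likely, but comparison with an amorphous reference or DSC will check it.

The simplest fix is to skip the mill and crush the tablets gently in an agate mortar. If the pigment is only in the coating, scrape that off first.

If you must mill, keep it brief and reset the delay from the new T1 values. Should the crystalline and amorphous values now be too close, try a proton T1rho filter, or fit fully relaxed spectra with references for both forms. Don't use your existing calibration on the milled pigmented samples, because it could count crystalline drug as amorphous.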